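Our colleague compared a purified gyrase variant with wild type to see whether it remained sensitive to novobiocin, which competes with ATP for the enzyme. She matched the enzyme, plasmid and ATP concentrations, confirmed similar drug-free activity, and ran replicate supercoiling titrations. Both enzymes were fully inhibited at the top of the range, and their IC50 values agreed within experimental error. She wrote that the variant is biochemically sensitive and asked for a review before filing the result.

Her conclusion stands. Matching half-maximal concentrations can mislead when the drug is a poison, such as a fluoroquinolone, which acts by stabilising enzyme-DNA cleavage complexes. A variant can then keep its IC50, and even have a lower cleavage midpoint, while the amount of DNA broken at saturation collapses. For such a drug, a reviewer should ask for the baseline-subtracted cleavage plateaus of both enzymes.

Novobiocin, however, competes with ATP. It is a catalytic inhibitor and does not work by trapping broken DNA, so there is no drug-induced cleavage plateau to compare. Loss of supercoiling is the relevant effect, and she measured it directly.

The ordinary comparison is therefore the right one. She should divide the variant's IC50 by the wild type's and report that ratio with its replicate uncertainty. She should also state the ATP concentration, because it affects the IC50 of a competitive inhibitor. With comparable starting activity, complete inhibition and a ratio near one, she can file the variant as biochemically sensitive to novobiocin without further cleavage assays.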